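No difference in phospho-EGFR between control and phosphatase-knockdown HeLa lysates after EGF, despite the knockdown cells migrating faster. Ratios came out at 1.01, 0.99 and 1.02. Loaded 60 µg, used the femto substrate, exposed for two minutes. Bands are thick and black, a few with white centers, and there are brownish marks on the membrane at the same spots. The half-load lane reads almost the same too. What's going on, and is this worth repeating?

Your blot is saturated, so those ratios can't tell you whether there's a difference, and it is worth repeating. White centers mean that excess HRP has burned through the substrate, the brown marks come from the same runaway reaction, and the unchanged half-load lane confirms it.

Rerun the same lysates at 10 to 15 µg with standard ECL, diluting the secondary about fivefold further. Include a twofold series of your strongest sample, from 20 down to 2.5 µg, take several exposures starting at a second, and quantify only where half the load gives half the signal. If it still plateaus, dilute the primary too or switch to fluorescent secondaries. Use a fresh membrane, since a shorter exposure won't rescue burned bands.

Normalize to total EGFR, also in its linear range, check loading with a total protein stain, and confirm the knockdown in these lysates.

If the ratio is still 1, try 0, 5, 15, 30 and 60 minutes of EGF at 1 to 10 ng/mL in serum-starved cells. Losing a phosphatase can prolong the signal without raising its peak, and a high dose can hide the effect. If that's flat too, look at other EGFR sites or migration regulators such as FAK and Src, since the phenotype needn't run through EGFR.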